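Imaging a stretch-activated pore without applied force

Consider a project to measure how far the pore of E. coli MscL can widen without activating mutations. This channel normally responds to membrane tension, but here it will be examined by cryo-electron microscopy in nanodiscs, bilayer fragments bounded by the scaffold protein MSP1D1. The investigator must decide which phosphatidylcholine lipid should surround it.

The lipid to choose is DSPC, which has saturated 18-carbon chains. Matching membrane thickness to the flatter, expanded protein would suggest DMPC or DOPC, yet nanodiscs of either hold E. coli MscL closed. In DSPC discs it adopts a range of partly expanded shapes. The best resolved is roughly two-thirds of the closed height across the membrane, with a pore well short of fully open. One proposed explanation is that DSPC thins within discs, and another is that discs retain too little of it, creating tension.

Solubilize DSPC, and separately DOPC, in 20 mM sodium cholate, 0.05% dodecyl maltoside, 300 mM NaCl and 50 mM sodium phosphate at pH 7.5. For each mole of His-tagged channel, add one of untagged scaffold and 80 of lipid. Allow 40 minutes at room temperature, adsorb the detergent onto Bio-Beads overnight at 4 °C, and purify by nickel affinity.

Next, obtain averaged side views from two small datasets. When flattening appears with DSPC alone, commit to extensive collection and measure the pore in each resolved state.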